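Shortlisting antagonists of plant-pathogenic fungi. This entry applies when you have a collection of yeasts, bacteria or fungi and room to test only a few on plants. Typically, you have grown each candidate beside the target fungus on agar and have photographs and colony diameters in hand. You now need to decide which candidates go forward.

1. Use at least two pathogen strains and three plates per pairing, because susceptibility to killing varies between strains.

2. Include pathogen-only and non-antagonist controls, plus pathogen self-pairings for filamentous candidates. Inactive neighbours also restrict growth.

3. Before controls reach the rim, calculate inhibition as 100 × (control diameter − coculture diameter)/control diameter. Discard nothing yet, because size cannot distinguish dead mycelium from stalled mycelium.

4. Replate equal, consistently positioned pathogen plugs from all plates onto fresh medium, avoiding the antagonist. This is the decisive step, since even weak inhibitors may kill.

5. Once controls regrow well, express regrowth beyond the plug as a percentage of theirs. Zero suggests killing. Check replicates and flag antagonist outgrowth, which can imitate death.

6. Prioritise candidates that largely prevent regrowth of one strain and inhibit the rest more than the non-antagonist does. Add other killers and strong reversible inhibitors, because only plant trials can show which type protects better. If everything regrows normally, rank by inhibition across strains.

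7. Verify identity and safety, as some killers are plant pathogens.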